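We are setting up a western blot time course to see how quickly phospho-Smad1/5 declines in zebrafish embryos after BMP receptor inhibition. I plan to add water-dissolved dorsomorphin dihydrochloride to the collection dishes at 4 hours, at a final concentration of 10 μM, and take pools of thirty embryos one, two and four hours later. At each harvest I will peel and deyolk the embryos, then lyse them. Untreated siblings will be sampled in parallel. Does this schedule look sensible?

Move the peeling step ahead of the drug. As written, your embryos spend the whole exposure inside their chorions. This salt at 10 μM gives moderate dorsalization without chorions, but reportedly much less with them. A slow or shallow decline on your blot could therefore reflect poor delivery, and peeling at harvest cannot correct that.

About an hour before dosing, place all embryos in 0.5 mg/mL pronase. As soon as gentle swirling collapses a few chorions, wash through three changes of E3. Keep the embryos under liquid, using a wide, fire-polished pipette and dishes thinly coated with 1% agarose. At sphere, move each pool into 5 mL of E3 containing 5 μL of either 10 mM stock or water. Hold them at 28°C in darkness, harvest as scheduled, and compare loading-normalized phospho-Smad1/5 with the control at each time.

The chorion effect is one group's qualitative finding on dorsalization, and restricted access is only the likely explanation. You can check it on your blot by adding intact siblings, with and without drug, at one time point.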